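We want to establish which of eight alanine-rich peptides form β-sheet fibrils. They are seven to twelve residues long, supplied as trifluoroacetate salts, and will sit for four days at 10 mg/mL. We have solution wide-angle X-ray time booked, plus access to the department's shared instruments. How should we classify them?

You're comparing relatives, and a marker that identifies one may be missing from another with the same underlying structure. Some diatom symbionts go uncounted because they fluoresce red when observers expect orange. Your equivalent of orange is the 4.8 Å strand reflection, and relying on it could undercount sheet formers.

β-sheet fibrils can lack that peak, perhaps because of oblique packing. One at 5.5–6 Å may be sheet stacking, even though it's short of 8–12 Å. Classify by infrared instead: remove trifluoroacetate, dissolve in D₂O and look for a strong, narrow band near 1620 cm⁻¹. Confirm fibrils by cryo-electron microscopy. Use your X-ray time to compare packing, with concentration, acidity, counterion and age matched throughout.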